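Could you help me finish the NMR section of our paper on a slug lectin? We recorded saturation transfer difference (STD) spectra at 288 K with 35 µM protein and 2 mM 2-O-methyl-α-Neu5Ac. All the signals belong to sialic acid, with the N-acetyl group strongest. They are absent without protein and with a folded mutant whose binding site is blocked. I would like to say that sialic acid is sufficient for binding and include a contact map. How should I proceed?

You can make that claim with the data you have. Sufficiency is doubtful when the ligand is an oligosaccharide and only its terminal residue shows up, because an adjoining sugar can make necessary contacts without giving a resolved signal. Your ligand is the monosaccharide glycoside, so there is no adjoining sugar to help it bind. Your controls also support binding at the intended site.

Go ahead with the ordinary analysis.

1. For each resolved proton, subtract the on-resonance intensity from the off-resonance intensity and divide by the off-resonance intensity.
2. Set the largest value to 100% and scale the others to it. List overlapping protons as undetermined.
3. Present the map as an approximate guide to which protons lie near the protein, with both control spectra alongside it.
4. Give the concentrations, temperature and saturation time in the legend.

Then write that α-linked Neu5Ac is sufficient for detectable binding at 2 mM. Longer glycans might bind with different affinities, but your statement does not depend on that and needs no additional ligands.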